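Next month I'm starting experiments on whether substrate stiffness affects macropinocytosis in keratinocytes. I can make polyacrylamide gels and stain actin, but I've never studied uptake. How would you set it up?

I would measure uptake of fixable fluorescent 70 kDa dextran on gels of about 1, 10 and 40 kPa, coated identically with collagen I. Keep calcium and cell density constant, since both alter keratinocyte behavior.

Withdraw growth factors overnight, then give 0.5 mg/mL dextran for 15 to 30 minutes, with and without 50 ng/mL EGF. Wash in ice-cold PBS, fix in 4% formaldehyde and take confocal stacks. Include a 4°C control and a 30-minute pretreatment with 25 to 50 µM EIPA.

Score vesicle number and total dextran per cell across three independent experiments, recording spread area because stiffness changes it. Use actin for outlines, as ruffles alone don't demonstrate uptake, and skip Triton, which can release dextran.

Pilot on glass first, and check a cell-free gel for dextran background.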